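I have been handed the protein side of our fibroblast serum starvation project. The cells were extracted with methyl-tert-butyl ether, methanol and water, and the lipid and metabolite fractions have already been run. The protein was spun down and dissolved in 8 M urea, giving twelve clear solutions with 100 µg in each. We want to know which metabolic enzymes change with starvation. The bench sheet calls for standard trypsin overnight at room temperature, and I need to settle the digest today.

The essential step is to dilute the urea from 8 M to 1 M before the enzyme goes in, because concentrated urea inactivates trypsin. After reducing and alkylating, I will bring each sample to eight times its starting volume with digestion buffer.

Is there any reason to distrust an overnight digest here? There would be if butanol/acetonitrile had left the protein aggregated on silica beads. In that state, standard trypsin at room temperature can miss a fifth to a quarter of the proteins that heat-stable rapid trypsin finds at 60 °C, even while its missed cleavages look excellent. The suspected cause, which is unproven, is that the enzyme cannot get into the aggregates without heat or denaturant.

My samples have no beads, and the protein is already dissolved in a denaturant. Overnight digestion works well on such material, so I will follow the bench sheet. Each tube gets 2 µg of standard trypsin, which is 1:50, and about 14 hours at room temperature. Tomorrow I will acidify, desalt and queue the runs.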